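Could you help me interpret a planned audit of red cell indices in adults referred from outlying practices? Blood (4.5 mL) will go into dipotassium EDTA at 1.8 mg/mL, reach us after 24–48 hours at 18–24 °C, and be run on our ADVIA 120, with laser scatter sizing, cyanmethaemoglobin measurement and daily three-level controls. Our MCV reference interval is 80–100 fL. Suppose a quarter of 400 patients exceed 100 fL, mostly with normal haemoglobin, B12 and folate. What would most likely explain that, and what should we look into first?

Let's follow a red cell into the tube. First it meets EDTA, which could draw water out if the tube were badly underfilled. At 1.8 mg/mL of the dipotassium salt, that effect is small and points the wrong way, so we can set it aside.

Then our cell waits, warm enough to keep consuming glucose. Over the hours, lactate accumulates, pH falls and haemoglobin takes up protons, drawing in chloride and water. Later, as ATP runs down, its pumps struggle against the inward sodium leak. It reaches the ADVIA swollen, with the same haemoglobin inside. The instrument spheres it at constant volume and faithfully reports its new size. Our stabilised controls pass, having never made that journey.

Is the swelling big enough? As a rough estimate, we expect 3–6 fL after a day and 6–10 fL after two. If we draw a fresh distribution centred on 90 fL with a standard deviation of 5, about 2.5% exceed 100. Slide it right by 6–7 fL and about a quarter do. Alcohol, liver disease, hypothyroidism and drugs will account for some patients, but the delay alone could produce nearly the whole excess.

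So the likeliest explanation is storage swelling, judged against a reference interval meant for fresh blood. We should first plot MCV against time since collection, expecting it to rise while MCHC and the ADVIA's directly measured CHCM fall and MCH stays steady. We can confirm this by running about twenty local samples promptly, then again after 24 and 48 hours at transport temperature. For the audit, we need analysis within about six to eight hours, or validated refrigerated transport with analysis within 24 hours. Patients with an isolated high MCV should have a fresh repeat before any further investigation.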